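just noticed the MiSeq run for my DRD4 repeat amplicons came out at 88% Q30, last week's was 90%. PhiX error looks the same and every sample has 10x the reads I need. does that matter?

No, that's normal run-to-run variation. With the same PhiX error rate and ten times the reads you need, there's no reason to rerun or change your filters. Small shifts in cluster density or library mix easily move Q30 by two points, and 88% is good for a GC-rich repeat amplicon like DRD4. Go ahead and analyze it as you did last week's run.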